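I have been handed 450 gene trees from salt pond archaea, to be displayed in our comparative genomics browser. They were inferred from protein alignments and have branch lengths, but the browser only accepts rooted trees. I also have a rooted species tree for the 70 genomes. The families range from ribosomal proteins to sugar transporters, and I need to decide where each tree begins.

I should set loss/duplication/transfer costs to 1/2/5 for rooting by parsimonious reconciliation. The usual 1/2/3 places roots less accurately, even when transfer is frequent.

Tuning won't overcome many transfers or appreciable tree error, though, and heavy transfer drags roots toward the tips. So I'll first root everything by minimal ancestor deviation (MAD), which uses branch lengths, then reconcile to count transfers per leaf. Up to roughly 0.05, or 0.1 for nearly error-free trees, I'll switch to the 1/2/5 root. Everything else keeps its MAD root.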